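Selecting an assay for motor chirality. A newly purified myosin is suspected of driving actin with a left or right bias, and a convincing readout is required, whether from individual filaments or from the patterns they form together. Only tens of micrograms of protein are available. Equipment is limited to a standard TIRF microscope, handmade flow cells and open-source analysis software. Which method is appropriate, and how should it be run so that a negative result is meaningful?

Use a sparse gliding assay and measure the signed curvature of individual tracks. It needs roughly a microgram per chamber and puts a numerical limit on any bias. Collective patterns depend so strongly on density and filament length that their absence proves little.

1. Make 5 to 10 µl nitrocellulose chambers. Attach the myosin through a tail tag if possible, trying about 20, 60, 200 and 600 nM, since curvature can rise with motor density. Block with 1 mg/ml BSA.
2. Add 10 to 20 nM fluorescent phalloidin actin, then buffer containing 25 to 50 mM KCl, 4 mM magnesium chloride, 2 mM ATP and oxygen scavenger. Seal to stop flow.
3. Require smooth movement of most filaments. If they snag, block dead heads with unlabelled actin and ATP.
4. Record a few hundred tracks over at least three independent chambers per useful density, ideally from two purifications. Image an F to check for mirroring.
5. Track in Fiji, resample paths about every 0.5 µm to suppress jitter, and calculate signed turning per micrometre. Use chambers as the replicates for confidence intervals.
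6. Run skeletal myosin II as a low-bias reference and, if obtainable, a known turning motor such as Chara corallina myosin XI. Mirrored movies should reverse your measured sign.

Decide beforehand what bias would matter, perhaps one degree per micrometre, and confirm that your analysis recovers it from simulated tracks. A negative is meaningful when motility is healthy, the controls behave and the whole confidence interval lies inside that limit in both directions.

Before concluding, try a fluid supported bilayer if the myosin binds lipids, since some class I myosins turn clearly on membranes. A strong bias may also give rotating rings, though a weak one may not. To try, bind about 2.4 µM actin and rinse before adding ATP, lowering the actin if streams persist, because crowding suppresses rings. Corkscrewing about the filament axis is a separate property requiring polarisation or three-dimensional tracking, so report a negative as no in-plane bias above your limit on the surfaces tested.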